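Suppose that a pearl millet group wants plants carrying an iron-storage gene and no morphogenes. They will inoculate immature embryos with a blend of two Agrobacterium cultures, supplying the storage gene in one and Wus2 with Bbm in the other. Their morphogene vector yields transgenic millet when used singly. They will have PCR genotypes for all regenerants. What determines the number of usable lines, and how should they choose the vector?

Compare that vector with pGL190 on one split embryo batch, using the same trait culture and single-culture controls.

Usable lines come from cells that integrate the trait, lack morphogenes and still regenerate. Single-vector transformants come from cells that received the morphogenes themselves, so their frequency cannot establish the first quantity. In RTx430 sorghum, limited evidence shows an Axig1:Wus2 vector working alone yet failing as helper, whereas pGL190, with PLTP driving both genes, works. Millet needs its own check.

Therefore count independent, morphogene-free trait events per embryo. Keep the existing vector if it yields as well, and switch if only pGL190 works.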